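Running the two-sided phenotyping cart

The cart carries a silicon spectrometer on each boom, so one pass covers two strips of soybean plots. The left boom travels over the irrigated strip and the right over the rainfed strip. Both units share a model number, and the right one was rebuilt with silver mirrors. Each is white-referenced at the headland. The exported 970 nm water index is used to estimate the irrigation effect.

1. First aim both units at the same wet and dry plots simultaneously, matching geometry, panel and smoothing. Different mirrors can leave offsets despite white referencing, mimicking an irrigation effect.
2. Plot left minus right against each pair's mean, because these offsets are poorly documented and must be measured.
3. Add the mean difference to right-boom values to unify the scales. If it trends, use Deming regression.
4. Verify on fresh plots, since tight replicates cannot expose bias.
5. Include calibration uncertainty in the irrigation effect, because the correction is estimated.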